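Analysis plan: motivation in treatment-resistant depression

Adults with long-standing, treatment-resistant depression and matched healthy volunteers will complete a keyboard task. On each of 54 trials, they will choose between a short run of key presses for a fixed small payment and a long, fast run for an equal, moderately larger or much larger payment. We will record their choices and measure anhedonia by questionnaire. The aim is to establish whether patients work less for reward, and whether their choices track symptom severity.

Rationale. On handgrip versions of this task, some depressed samples include about three times the control proportion of people who take the hard option on every trial. Their presence makes the patient average suggest a general readiness to work for little reward. The evidence differs across laboratories even for grip, and we do not assume that it carries over to key pressing. We will check for it directly.

Step 1. We will identify participants who choose the long run on every trial they answer. This definition will be fixed before group labels are revealed.

Step 2. We will report their number and percentage in each group, and plot the distribution of individual choice rates.

Step 3. For each person, we will calculate the proportion of long runs chosen at the lowest payment, the proportion at the highest payment, and the second minus the first.

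Step 4. Using all participants, we will estimate the patient-control difference in each measure, with a 95% confidence interval. We will also estimate each measure's correlation with anhedonia.

Step 5. We will repeat Step 4 after removing the participants identified in Step 1 from both groups.

Step 6. We will set the two sets of estimates and intervals side by side. Removal reduces power, so a change in significance alone will not count as a change in the effect. This comparison reveals which findings rest on the subgroup, without settling which set better describes the illness.

Step 7. A patient deficit at the highest payment that appears only in Step 5 will be reported as provisional, because losing more maximum scorers necessarily pulls a group's average down.

Reporting decision. If these participants are uncommon, similarly frequent in both groups and of little consequence for the estimates, we will give their counts and present the full-sample results. If they are common, unevenly distributed or influential, we will put their rates and both analyses in the main results.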